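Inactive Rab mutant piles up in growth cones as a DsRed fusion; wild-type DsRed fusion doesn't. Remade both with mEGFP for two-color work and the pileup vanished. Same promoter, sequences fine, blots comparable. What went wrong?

Probably nothing went wrong with the new constructs, and the pileup was a DsRed artifact. DsRed is an obligate tetramer prone to aggregation. Inactive Rabs are often less stable or hold on to their exchange factors, so clustering could trap the mutant while sparing wild type.

I'd consider these explanations, in order:

1. Tetramerization created the pileup. Compare the mutant tagged with DsRed, mEGFP and a small HA tag in the same neuron preparation, at matched expression and timing. If only DsRed accumulates, drop it, and use mScarlet-I when you need red.
2. The mutant collects in acidic compartments, where DsRed stays fluorescent and GFP is quenched. Add 50 mM ammonium chloride to live mEGFP cells, and hidden puncta should brighten within a minute or so. Degraded GFP won't reappear, so also check whether the DsRed pileup overlaps LAMP1.
3. DsRed matures slowly and so highlights old protein, which might collect distally. Anti-GFP staining should reveal any such pool, and imaging a day or two later is worth trying.

Normalize growth cone signal to a soluble fill, since larger growth cones can mimic accumulation. If the HA version also stays diffuse, carry on with mEGFP, after confirming that the wild-type fusion labels its usual compartment, and revisit any conclusions that rested on the DsRed mutant.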